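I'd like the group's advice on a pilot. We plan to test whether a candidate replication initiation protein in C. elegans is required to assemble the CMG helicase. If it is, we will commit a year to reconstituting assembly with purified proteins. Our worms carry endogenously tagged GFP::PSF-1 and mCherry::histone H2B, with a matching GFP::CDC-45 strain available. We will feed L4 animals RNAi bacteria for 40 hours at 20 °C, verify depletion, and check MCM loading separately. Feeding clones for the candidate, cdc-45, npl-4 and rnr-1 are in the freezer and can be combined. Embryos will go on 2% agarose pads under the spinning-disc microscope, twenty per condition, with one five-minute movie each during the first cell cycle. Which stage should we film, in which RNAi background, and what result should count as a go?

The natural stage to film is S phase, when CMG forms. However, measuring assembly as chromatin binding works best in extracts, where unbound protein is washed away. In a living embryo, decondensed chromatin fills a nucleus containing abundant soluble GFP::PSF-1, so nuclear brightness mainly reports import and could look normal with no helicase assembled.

Any better readout must also separate assembly from its closest rival, since an initiation protein might instead activate a helicase that is already built. Those roles differ in whether GINS ever reaches chromatin. Blocking unloading with npl-4 RNAi would give good contrast on mitotic chromosomes, but would report only what survived until then, and nothing stated guarantees that inactive CMG survives.

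The rest is empirical and could not be predicted from the design. Depleting an activator can indeed remove most of that mitotic signal. However, replication in the zygote starts before the meiotic chromosomes have decondensed, and either kind of initiation failure prolongs their compact state. Bound GINS is then visible above the soluble pool when only activation has failed.

Film the female pronucleus, beside the polar body, for five minutes from the end of meiosis II, using candidate RNAi alone. Compare twenty embryos with twenty on empty vector and twenty on cdc-45 RNAi, the benchmark for failed assembly. A go is prolonged condensation without chromosomal PSF-1, resembling that benchmark, with MCM loading intact and soluble nuclear PSF-1 still present. Prolonged condensation with persistent PSF-1 suggests failed activation and is a no-go. A go would support a requirement for assembly, although only reconstitution can show that it is direct.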